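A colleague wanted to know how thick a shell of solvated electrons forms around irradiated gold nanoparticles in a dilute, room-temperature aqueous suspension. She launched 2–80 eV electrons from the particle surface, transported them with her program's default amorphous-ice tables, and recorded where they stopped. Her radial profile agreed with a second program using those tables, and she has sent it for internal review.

Elastic cross sections measured in amorphous ice deflect electrons too weakly to describe liquid water, even when properly applied as isotropic momentum-transfer values. This shell is therefore probably too thick, most of all for emission under 20 eV. The second program shares the input and cannot validate it. A correction factor would not work across all energies either.

Please rerun with liquid-microjet and ab initio elastic mean free paths, converted through σ_el = 1/(nλ_el) with n = 33.4 nm⁻³. Use their companion angular data, inverting the cumulative integral of (dσ/dΩ)sin θ for polar angles and picking azimuths uniformly. The product σ_el(1 − ⟨cos θ⟩) should return the liquid momentum-transfer cross section. The vibrational losses may remain.

Before restoring the gold, test pure water against both photoinjection distances below 2.5 eV and the radiolysis separation, about 7–8 nm root-mean-square, at 8–14 eV. Experience with this substitution differs among labs, so show both comparisons beside the revised profile.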